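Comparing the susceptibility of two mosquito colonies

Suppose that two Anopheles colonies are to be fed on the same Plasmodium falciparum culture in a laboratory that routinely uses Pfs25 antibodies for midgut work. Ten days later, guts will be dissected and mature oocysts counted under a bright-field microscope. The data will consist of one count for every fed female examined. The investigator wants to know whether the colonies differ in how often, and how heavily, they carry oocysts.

Whether a zero can be believed depends on how the parasites were sought. False zeros arise when the anti-Pfs25 antibody 32F71 is used to find invading ookinetes in paraformaldehyde-fixed epithelial sheets, where even heavily infected guts appear empty. In the present design, no antibody touches the specimens. Mature oocysts are recognised directly as round bodies on the gut wall, so that staining failure cannot influence the counts.

The standard analysis applies. Examine each gut in full, preferably without knowing its colony, and record every count, including zeros. Calculate prevalence as the number of guts with at least one oocyst divided by the number examined. Report oocysts per gut as well, stating whether uninfected guts are included. Repeat the comparison over independent feeds, because infection levels vary between them.

The result describes how well each colony supports development to the oocyst, although it does not identify the step at which any parasites were lost. As that step is not the question here, compare the colonies directly from the bright-field counts.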